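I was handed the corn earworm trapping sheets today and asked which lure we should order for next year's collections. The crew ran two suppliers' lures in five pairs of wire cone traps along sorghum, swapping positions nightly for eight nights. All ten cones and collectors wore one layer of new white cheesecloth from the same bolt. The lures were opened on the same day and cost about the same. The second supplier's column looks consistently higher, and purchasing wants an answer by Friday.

Could anything about the traps be flattering that lure? If it had hung in bright traps while its rival hung in bare gray ones, I couldn't credit the bait, since males seem to home in partly on brightness against the crop. But every trap had the same fresh white covering. Visibility was matched, so I can treat this as a straightforward lure comparison.

I'll divide the second supplier's catch by the pair's total for each night, leaving out nights when both traps were empty. That takes care of swings in flight size, and the swaps have already balanced position. Then I'll average within each pair and calculate a mean and confidence interval from those five values. Repeated nights with the same lures don't give me forty independent replicates.

If the interval sits above one half and the raw totals agree, I'll recommend the second supplier. If it spans one half, I'll report that the lead is uncertain and give the estimate anyway. The existing sheets are all I need for Friday.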